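Dear colleague,

Seeing edited crickets behave much like controls, you might decide that the clock gene period hardly matters. Yet a laboratory colony can already carry a large deletion in that gene, so some supposedly normal animals are mutants too.

Similarly, a yeast gene that poisons spores lacking it can look feeble because the stock carries an antidote, probably acquired when a related gene copied part of its sequence. In both cases, the stock's history passes for a property of the gene. Now consider your project.

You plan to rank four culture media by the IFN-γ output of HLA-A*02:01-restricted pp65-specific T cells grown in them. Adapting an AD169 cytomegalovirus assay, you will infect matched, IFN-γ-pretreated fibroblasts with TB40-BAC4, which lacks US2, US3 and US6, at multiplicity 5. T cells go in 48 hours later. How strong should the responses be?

AD169 is your colony, the stock taken as normal. As in the yeast, something extra may be hiding an inhibitor's strength: its heavy pp65 load probably lets presentation outrun the evasion protein US11. TB40-BAC4 retains US11, so you could end up rejecting four good media. There is no faulty founder to screen out here, so you need a functional test.

Be prepared for background readings at 48 hours, even with pretreatment and three evasion genes gone. Other groups' results are mixed, and engineered cells added at infection can respond. First try one T cell batch against TB40-BAC4, assaying supernatants undiluted, beside uninfected, peptide-loaded and AD169-infected targets. Then vary timing, dose and effectors separately, and rank your media only once you have a dependable signal.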